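How can a large change leave a small mark on a measurement? Cells grown on fluorescent gelatin digest it beneath themselves and also at a distance, probably by releasing enzyme in vesicles. When mainly the distant digestion changes, adding in the steadier local digestion makes the change look modest.

Similarly, tiny balls of cartilage can lose their outer cells on thawing, probably because the surrounding protein concentration drops abruptly. Overall viability stays high because most cells lie inside. In both cases, the affected part is averaged with something that behaves differently.

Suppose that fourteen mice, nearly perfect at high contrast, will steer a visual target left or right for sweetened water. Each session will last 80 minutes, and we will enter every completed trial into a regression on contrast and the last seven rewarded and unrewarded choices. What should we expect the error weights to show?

Taking every trial merges whatever states a mouse passes through, and a response confined to one state will be weakened by the others.

| Case | Part of interest | Merged with |
|---|---|---|
| Gelatin | Distant digestion | Local digestion |
| Cartilage | Dead surface | Living interior |
| Mice | Engaged errors | Errors while stuck on one side |

The parallels predict only shrinkage. Disengagement goes further, since it produces repetition and accounts for an outsized share of an expert's mistakes. If these mice have such spells, expect positive error weights that barely fall with lag, and repetition that mounts over consecutive errors. You could report perseveration in animals that switch when engaged.

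No microscope marks the boundary between these parts, so infer it with a latent-state model, and make that your primary analysis. Fit a GLM-HMM with one to four states, judged on held-out sessions. Assign trials above 0.8 posterior probability, then report engaged and disengaged weights beside the pooled ones. Removing repetitive runs can itself create switching, so compare your weights with those from simulated state-changing mice without history effects, analysed identically.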